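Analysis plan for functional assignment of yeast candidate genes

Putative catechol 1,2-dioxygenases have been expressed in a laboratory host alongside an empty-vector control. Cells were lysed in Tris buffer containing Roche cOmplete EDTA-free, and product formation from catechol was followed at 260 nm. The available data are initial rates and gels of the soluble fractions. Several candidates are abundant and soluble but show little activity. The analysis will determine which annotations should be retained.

A low rate in this buffer can come from a functional gene, because cOmplete EDTA-free can remove over nine tenths of a yeast catechol dioxygenase's activity. Weak candidates will therefore be scored inconclusive. Since this sensitivity is known from only one enzyme, we will test each candidate by splitting a fresh pellet, lysing with and without cocktail, and assaying promptly without freezing, as storage also causes false negatives. Activity that appears on omission and falls when the original dose is added back will establish function. Only candidates that remain inactive will undergo iron-loading checks or annotation review.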